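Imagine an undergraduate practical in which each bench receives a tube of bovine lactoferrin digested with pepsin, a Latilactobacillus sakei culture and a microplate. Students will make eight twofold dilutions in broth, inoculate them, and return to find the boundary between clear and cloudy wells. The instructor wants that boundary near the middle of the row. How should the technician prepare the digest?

Each well holds half the concentration of the one before it, so a digest that is F times weaker moves the boundary log₂(F) wells toward the concentrated end.

The way pepsin is stopped supplies such a factor. Heating at 80 °C for 15 min, compared with raising the pH, gives an F of about 20 for at least one L. sakei strain. Since log₂(20) is about 4.3, a boundary that would follow the fourth well can leave the row entirely. Students with perfect technique would then see eight cloudy wells.

It follows that the technician should stop the reaction by pH. Incubate 5% (w/v) lactoferrin at pH 3.0 and 37 °C for 4 h with porcine pepsin at 3% of the protein mass. Add 1 M NaOH dropwise to pH 8.0, where the enzyme is inactive. This creates salt, so supply a matching enzyme and salt blank.

Run one row beforehand to find the class strain's minimum inhibitory concentration. Then issue the unheated digest so that the first well contains eight times that value.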